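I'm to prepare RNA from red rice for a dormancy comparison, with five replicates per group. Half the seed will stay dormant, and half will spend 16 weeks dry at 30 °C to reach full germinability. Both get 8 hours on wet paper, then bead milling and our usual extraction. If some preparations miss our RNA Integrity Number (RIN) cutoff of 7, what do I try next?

One group has a long wait that the other doesn't, and waiting can change living material while leaving it apparently healthy. I'm reminded of rat insulin-producing cells, which stay alive through a week of serum-free culture but, for unknown reasons, can lose the ability to divide when stimulated with glucocorticoids.

Germination is my equivalent of their viability, and it won't vouch for RNA. This afterripening regime takes red rice from RIN 8–9 down to about 6–7, probably partly through storage damage. I could use up the seed chasing an extraction fault that isn't there.

So I'll first sort the scores by treatment, using side-by-side extractions. If controls are low too, replicates scatter, or values fall well below 6, I'll troubleshoot. If only the afterripened group is consistently lower, and it germinates fully, I won't re-extract or count on a longer soak. I'll ask the facility now to accept values near 6, use one tolerant library method for everything, and record that RIN is confounded with dormancy status.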